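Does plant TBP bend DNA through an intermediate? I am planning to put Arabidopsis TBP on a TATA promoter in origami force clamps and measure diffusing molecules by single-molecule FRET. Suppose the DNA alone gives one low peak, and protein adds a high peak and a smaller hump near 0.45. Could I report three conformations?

You could end up crediting the plant protein with a conformation whose signal depends on your carrier. Human TBP on diffusing ATTO 532/ATTO 647N clamps gives additional density at 0.4–0.5, which is missing when the promoter is a free duplex. It might be an artefact or a partly bent complex that origami favours. The effect isn't established for Arabidopsis TBP, so start by testing for it.

Record your labelled promoter without origami, both alone and with your protein, in the same buffer. The sample with protein matters most, since DNA alone cannot reveal something that needs protein to appear.

If the hump is there too, it doesn't require origami and deserves study as a possible intermediate. If it is missing, fit three Gaussians to your normalised clamp histograms and compare the middle area across forces, using conditions with clearly resolved outer peaks. When that area agrees within replicate error, and omitting, fixing or freeing it leaves your conclusions intact, report two assigned conformations plus a fixed-area nuisance component.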